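Anyone putting calipers on a mouse's cheek tumour would assume that the jaws enclose tumour. But a small growth sits inside muscle, which gets measured too. You can record a respectable volume with almost no tumour present, and real fold-changes look smaller.

Now think of ranking a gland's peptides by RNA reads. Certain genes have most of their reads in an untranslated tail, and nobody knows why. Count the whole transcript and a rare peptide looks abundant. These mechanisms differ, but both numbers take in something besides the target.

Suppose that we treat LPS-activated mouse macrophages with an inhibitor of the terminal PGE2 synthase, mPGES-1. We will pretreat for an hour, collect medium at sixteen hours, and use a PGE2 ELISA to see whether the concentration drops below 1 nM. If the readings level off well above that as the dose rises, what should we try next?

Notice that we are shrinking one component while watching a signal that may include its neighbours. The smaller the target becomes, the more any extras dominate. PGE2 is our tumour, or coding region, and PGD2 and thromboxane may be our muscle, or tail. Blocking one branch can even divert precursor towards them. We could discard an effective inhibitor.

In activated macrophage supernatants, an ELISA sold as PGE2-specific can read notably above LC-MS/MS, probably by picking up other cyclooxygenase products. Other groups' results vary, so test it. The kit is normally useful as a relative prostaglandin readout, but even that may fail when synthesis is redirected, and our threshold needs a true concentration. Freeze paired aliquots from treated and untreated wells. Add PGE2-d4, 2–3 ng per mL, before extraction, and run LC-MS/MS with PGD2 resolved. Compare the methods separately for each treatment, and judge the inhibitor on the LC-MS/MS values.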